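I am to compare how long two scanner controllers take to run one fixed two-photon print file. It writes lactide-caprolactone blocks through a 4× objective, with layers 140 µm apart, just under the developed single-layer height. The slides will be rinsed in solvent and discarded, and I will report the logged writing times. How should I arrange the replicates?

The spacing rests on one piece measured alone, with the joins taken on trust. Overlapping pieces can still part during washing, probably because their edges are weakly cured. In this kind of printing, single layers can overstate the usable spacing about fivefold, so these blocks may well come out stunted or vanish.

To mislead me, though, that damage would have to reach my measurement. The clock stops before the rinse, and both controllers trace the same path whatever becomes of the polymer. I will leave the spacing at 140 µm, run the file five times on each controller in random order, and report the difference in mean time with its confidence interval.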